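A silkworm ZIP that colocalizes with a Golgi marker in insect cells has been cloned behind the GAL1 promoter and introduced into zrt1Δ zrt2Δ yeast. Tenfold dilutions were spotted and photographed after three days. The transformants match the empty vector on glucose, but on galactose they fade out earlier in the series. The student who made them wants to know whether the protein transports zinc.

Respot both strains on galactose with and without 20 µM TPEN, using less if the vector struggles, and look for improvement in the ZIP strain itself.

This follows from how the spots arise. Schematically, ZIP growth = V − B − D − C, where V is vector growth and the other terms are the costs of expression burden, Golgi zinc depletion and cytosolic zinc excess. Transport out of the Golgi can create both D and C, apparently even with defective uptake.

Added zinc can increase C, but it can also stress an already burdened cell independently, so worsening is ambiguous. TPEN enters cells and binds zinc. It should not raise V in this host or reduce B or D, so better ZIP growth implies that C has shrunk. A narrower gap alone is insufficient, because TPEN may simply have inhibited the vector.

Report rescue as consistent with zinc transport into the cytosol, and leave the original defect unresolved until then. The precedent is a single transporter, and TPEN binds other metals, so check with zinc add-back and a transport-dead mutant.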